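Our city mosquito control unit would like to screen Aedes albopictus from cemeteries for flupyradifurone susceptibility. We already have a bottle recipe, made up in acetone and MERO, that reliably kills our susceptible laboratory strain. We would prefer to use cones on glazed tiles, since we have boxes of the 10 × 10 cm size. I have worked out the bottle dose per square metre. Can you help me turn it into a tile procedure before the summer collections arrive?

Choose a tolerated MERO concentration, starting near 2000 ppm, and then find the tile dose afresh across several orders of magnitude. Equal doses per area are a reasonable guide for insecticides in acetone alone. Flupyradifurone with MERO, however, may be one or two hundred times weaker on tiles, so your converted dose could make susceptible populations appear resistant. The evidence is limited and comes from Anopheles, so measure the response in your own strain.

Begin by exposing that strain to tiles carrying only acetone and 2000 ppm MERO, with acetone blanks for comparison. Species differ in tolerance, so lower the level if MERO itself kills. Use the chosen mixture for every dilution afterwards. Adjuvant level strongly affects clothianidin on tiles, and you should allow for the same possibility here.

Next, calculate mg/m² as mg/ml × ml applied ÷ area in m². Spreading 0.5 ml over your 0.01 m² tiles gives 50 times the solution concentration. Starting from 10 mg/ml, dilute fivefold to obtain 500, 100, 20, 4, 0.8, 0.16, 0.032 and 0.0064 mg/m².

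Allow an hour for drying, give susceptible females 30 minutes of exposure, and count deaths after 24 hours. Once you see where survival falls, fill in that interval with more doses. Coat fresh batches independently and make sure the upper doses consistently kill close to 100%.

Then estimate the dose lethal to 99.9% and double it for a provisional screening dose. Dividing by 50 gives the mg/ml to prepare. From then on, leave the adjuvant, volume and timings unchanged.

Finally, include the laboratory strain and standard bottles whenever you test cemetery samples. Survivors in the laboratory strain point to an assay problem, and dosing insects topically can help establish whether the surface is responsible. Treat the tiles as an unvalidated screen and use standard assays to report resistance.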